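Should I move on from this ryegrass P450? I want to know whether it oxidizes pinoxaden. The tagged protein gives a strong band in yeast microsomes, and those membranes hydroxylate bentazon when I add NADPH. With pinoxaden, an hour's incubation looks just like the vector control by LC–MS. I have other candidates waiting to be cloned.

Try living cells before dropping it. Pinoxaden oxidation can escape detection in microsomes yet appear in cultures, and neither your band nor bentazon turnover validates this negative.

Give pinoxaden to induced candidate and empty-vector cultures for 24 hours, then search their supernatants by LC–MS for small amounts of oxidized product above background. Add a known pinoxaden-oxidizing strain if available, since each format needs a control on that same compound.

For nicosulfuron, begin with NADPH-supplied microsomes instead, because there the cultures can mislead you.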